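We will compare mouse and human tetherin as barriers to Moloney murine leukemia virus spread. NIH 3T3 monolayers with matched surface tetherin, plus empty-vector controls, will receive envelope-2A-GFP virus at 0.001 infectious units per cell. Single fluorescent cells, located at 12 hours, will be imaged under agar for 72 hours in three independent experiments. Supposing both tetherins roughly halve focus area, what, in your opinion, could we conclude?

The envelope-2A-GFP design ties fluorescence to viral gene expression, but it also lengthens the genome and may slow replication somewhat. That could reduce absolute focus size. However, the same virus infects all three cell lines, so its fitness cost is shared, and the result is measured against the empty-vector control. To mislead, the reporter would have to alter sensitivity to tetherin specifically. Tetherin acts by anchoring in the membranes of budding particles and the cell, and there is little reason for a separately released GFP to change that. The comparison stands.

The low inoculum and identification of single cells at 12 hours allow each focus to be traced to one founder. Agar limits long-range dispersal, and matched surface expression makes the species comparison fair. Effects should be reported with confidence intervals, using the three experiments as the independent replicates.

You could conclude that both mouse and human tetherin partially restrict local spread of Moloney virus in NIH 3T3 monolayers, to a similar degree at this expression level. The virus shows no evident preferential escape from the tetherin of its natural host, although a small difference between the proteins could be missed. Halving the area corresponds to roughly a 30% reduction in radius, and it reflects several rounds of infection by direct contact and short-range diffusion together. Both proteins therefore slow the expansion of foci while allowing spread to continue.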